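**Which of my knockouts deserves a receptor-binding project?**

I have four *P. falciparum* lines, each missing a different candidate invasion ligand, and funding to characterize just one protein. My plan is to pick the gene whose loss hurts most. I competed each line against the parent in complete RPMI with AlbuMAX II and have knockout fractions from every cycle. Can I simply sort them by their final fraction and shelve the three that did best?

Hold off on shelving anything, because you currently have a ranking for AlbuMAX only. A ligand knockout that scarcely loses ground there can be nearly eliminated within a couple of weeks in human serum. Genes need not respond alike, so your least interesting candidate could move to the top. Get costs in both media before choosing.

1. Prepare one batch of RPMI 1640 with HEPES, glutamine and hypoxanthine. Give one portion 0.5% AlbuMAX II and another 10% non-immune, blood-group-compatible human serum. Include a 50:50 blend if you can.
2. Fix the supplement lots, and match red cells and handling throughout. Record whether the serum was heat-inactivated.
3. Grow all five lines separately in every medium for two cycles, so that temporary switching effects can subside.
4. Pair each knockout 1:1 with the parent as synchronized rings, starting replicate wells in all media together. Use 5 mL at 5% hematocrit and 1% parasitemia, feed daily, and dilute regularly to 1%.
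5. Collect DNA at mixing and every cycle for seven or eight cycles. Final fractions alone cannot separate lines that have already disappeared.
6. Measure the knockout fraction p with an assay calibrated on known DNA mixtures. Discard values outside its quantifiable range, and regress ln[p/(1−p)] on the number of 48-hour cycles in each well. The cost s is minus the slope.
7. Tabulate s and its uncertainty by gene and medium, and test each gene's cycle-by-medium interaction. An intermediate cost in the blend supports a supplement effect.

Shortlist any gene with a substantial cost in either medium. Before committing the money, repeat with another serum pool and red-cell donor, including an independent clone or complemented line in both media. Do subsequent parasite work in a medium where the defect shows.

The evidence for this effect covers few ligands, so your order may survive. Serum does not always increase costs, and neither ranking establishes importance in patients.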